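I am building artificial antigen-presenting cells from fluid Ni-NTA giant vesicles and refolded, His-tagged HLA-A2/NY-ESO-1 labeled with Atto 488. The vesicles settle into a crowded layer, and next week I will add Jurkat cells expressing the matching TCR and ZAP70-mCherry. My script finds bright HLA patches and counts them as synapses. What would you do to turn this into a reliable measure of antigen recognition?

Image the coated vesicles without cells first, at your working protein loading, and measure the patches they make themselves. Refolded, labeled class I can gather between touching vesicles with no receptor present, and in a crowded layer your script would count those patches as synapses.

For each vesicle pair, divide mean contact intensity by the summed means of the two free membranes, all after background subtraction. A ratio above 1, with a lipid dye near 1, indicates self-binding. Do this for every preparation, and compare at least three.

On the day, record existing patches before the cells go in, and dilute the vesicles if you want uniform coats. Restrict the script to cell–vesicle contacts. Divide each by the free-membrane intensity of that single vesicle, leaving out any region that touches another vesicle.

Finally, confirm recognition by checking that a weaker peptide on HLA-A2 gives less enrichment and less ZAP70 recruitment. Do not throw out a batch just because it binds itself, since it can still support affinity-dependent responses.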